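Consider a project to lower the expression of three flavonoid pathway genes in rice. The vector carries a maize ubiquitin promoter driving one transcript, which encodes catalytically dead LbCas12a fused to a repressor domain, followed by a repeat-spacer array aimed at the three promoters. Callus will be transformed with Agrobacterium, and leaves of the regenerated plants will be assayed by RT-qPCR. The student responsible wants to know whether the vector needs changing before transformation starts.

Placing nuclease and guides on one transcript is costly when the goal is to mutate both alleles of several rice genes in the T0 generation. For that purpose, the guides should have a separate Pol II promoter, and each crRNA should also sit between its own hammerhead and HDV ribozymes.

Here, however, the enzyme is catalytically dead. It lowers transcription by binding promoters, so the yield of biallelic mutations never enters into the outcome. Single-transcript designs are effective for repression, and the student can proceed with the existing vector.

The usual procedure applies. Regenerate several independent lines, along with controls expressing the same fusion without targeting guides. Harvest leaves of matching age, normalize each target transcript to stable reference genes, and keep the lines in which all three are reduced. Experience with guide architectures is mixed across laboratories, so use these measurements to verify the vector in your own material. If one gene responds weakly, try another guide position in its promoter.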